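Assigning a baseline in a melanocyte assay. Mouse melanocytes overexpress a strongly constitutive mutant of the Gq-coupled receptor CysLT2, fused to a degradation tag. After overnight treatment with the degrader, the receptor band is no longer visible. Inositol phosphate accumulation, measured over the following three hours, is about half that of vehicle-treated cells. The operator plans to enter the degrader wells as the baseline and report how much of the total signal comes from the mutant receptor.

Subtracting those wells could discard real receptor activity and understate the mutant's contribution by up to about half. Highly active receptors can signal strongly below a blot's detection limit, probably because very little protein nearly saturates the downstream machinery. The evidence comes from limited work on US28, so test whether it holds for this mutant.

1. Replace the baseline with matched melanocytes that lack the receptor, treated with and without degrader. This correction matters most.
2. Express every reading as inositol phosphate counts over total incorporated label. The surviving fraction is (degrader − receptor-negative)/(vehicle − receptor-negative).
3. Blot serial dilutions of vehicle lysate at several exposures. If the band disappears at a tenfold dilution, a blank lane could conceal nearly a tenth of the receptor, which may be enough for half the signal.
4. Assay a coupling-defective version. Activity caused by receptor coupling should disappear.
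5. Run a lithium chloride time course, since substrate depletion may compress the vehicle reading.

Whenever the experiment requires zero receptor activity, use genetically null cells.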